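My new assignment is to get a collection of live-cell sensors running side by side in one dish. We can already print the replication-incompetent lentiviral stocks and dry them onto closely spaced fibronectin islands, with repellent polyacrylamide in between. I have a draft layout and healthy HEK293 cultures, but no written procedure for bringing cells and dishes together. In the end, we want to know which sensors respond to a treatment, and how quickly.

I must seed straight onto the unrinsed print and leave that medium in place. That means gently adding enough cells in complete medium for approximately 40% confluence, resting the dish for 30 minutes at room temperature, and carrying it level to the incubator.

Ordinarily I would wash a coated surface and later remove whatever had not stuck. Here, each wash risks delivering one island's vector to the next, while an undisturbed print largely holds its position. I would end up averaging different sensors into one trace.

The rest is scheduling and controls. Printing and seeding belong on the same day, with ice in between, and recording should come two to three days later, before fragile mounds form. My layout needs duplicates, contrasting neighbours and blanks. The share of cells that fluoresce on those blanks will measure contamination, and cells within a sensor island should respond together.

I cannot say how much washing costs, since the support is only observational. If we switch cell line, buffer or surface, I will run washed and unwashed dishes alongside each other.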